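A kidney stone ground briefly by hand can give a blank culture plate despite holding live microbes. Beating it to a slurry with beads can reveal them, probably by freeing organisms trapped in coarse fragments. What I take from this reading is that the force used in preparation can decide how much of a sample is available to a test.

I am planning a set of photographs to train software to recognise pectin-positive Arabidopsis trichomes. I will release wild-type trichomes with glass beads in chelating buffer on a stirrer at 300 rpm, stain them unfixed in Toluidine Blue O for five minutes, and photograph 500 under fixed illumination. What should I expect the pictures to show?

Stirring is my hand grinding, and vortexing would be the bead beater. Vortexed trichomes mostly turn pink-purple in five minutes, probably through injury, but mine will mostly be clear or faint. I would be teaching the software to call pectin-containing cells negative.

The stone has to let microbes out, whereas I only need dye to seep in, so I can use time instead of force. Stirred trichomes are pink-purple after about an hour. I will add 20 µL of 0.02% dye to 20 µL of suspension, keep the closed tube dark for 60 minutes, and extend that if many cells are still pale before taking any photographs.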